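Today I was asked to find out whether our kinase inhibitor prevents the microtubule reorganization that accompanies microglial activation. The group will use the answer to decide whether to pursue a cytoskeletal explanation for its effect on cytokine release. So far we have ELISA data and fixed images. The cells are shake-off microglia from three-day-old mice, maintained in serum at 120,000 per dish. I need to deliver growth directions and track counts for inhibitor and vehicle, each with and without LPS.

The drug comparison depends on labeling growing ends without activating the cells. If labeling inflames them, I could lose the very response the inhibitor is supposed to block.

My instinct is to use mRNA, or buy a microglia-evolved capsid and allow a week. But resistance to AAV depends on the capsid and the setting. Serum-grown neonatal mouse cells express from plain single-stranded AAV-DJ within two days, so a week would be about three times too long.

First, I will order that vector with CBh driving an eGFP fusion of a plus-tip-binding peptide. I will plate on collagen IV-coated glass in DMEM containing 10% FBS and 10 ng/mL CSF-1, add virus the next morning, and film two days after that. This keeps me within four days of plating.

The MOI is 5 × 10^4 genomes per cell. Multiplying by 120,000 cells and dividing by a titer of, say, 3 × 10^12 per mL gives 2 µL per dish. I want the dim, consistent labeling this should produce, because excess reporter obscures comets.

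The approach rests on one lab's experience and has worked unevenly for others, so the inhibitor waits until I have tested our lot. I will bracket the dose threefold each way, count fluorescent cells, and choose the least virus that yields separate tracks in five-minute movies.

Next comes qPCR for Nos2, Ptgs2 and Il1b. Virus-only cells should match untreated cells, with LPS as my positive control. That panel could miss interferon effects, so all four experimental groups will get identical virus.

Finally, vehicle-treated cells given 5 µg/mL LPS should show more outward growth at about one hour and peak track counts near four. Once they do, I can judge the inhibitor at those times. If labeling fails, I will revisit mRNA or a specialized capsid.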